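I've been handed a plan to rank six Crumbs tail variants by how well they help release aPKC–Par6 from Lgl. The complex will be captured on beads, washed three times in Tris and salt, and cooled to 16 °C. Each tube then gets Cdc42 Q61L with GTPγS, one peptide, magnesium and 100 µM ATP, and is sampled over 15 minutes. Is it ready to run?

I needn't worry about Cdc42 switching itself off, since it is a hydrolysis-defective mutant supplied with GTPγS.

I'm less easy about assuming that the cleaned-up sample still has everything it had in the cell. Steps that remove unwanted material can also take wanted material that is poorly anchored. Rice leaves made transparent for microscopy can lose their fluorescent reporter signal, possibly through inadequate fixation, so that positive cells look empty.

My washes probably cost the kinase its ADP. In cells, the slow exit of that ADP appears to be what Cdc42 and Crumbs accelerate. On beads, most complexes act as though it has gone, and ATP by itself removes roughly 80% before a 2.5-minute sample. Strong and weak peptides would look alike, and I might decide that none of the altered residues matters.

So the plan needs a step to rebuild the stalled product state. I'll incubate the washed beads in 10 µM ADP with 10 mM MgCl2, provisionally for 10–15 minutes, and leave it in. Regulators go in next and 100 µM ATP straight afterwards, still at 16 °C. Ranking variants this way is untested, so I'll first confirm that preloading suppresses release by ATP alone and that wild-type regulators restore it. Then I'll compare initial rates.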